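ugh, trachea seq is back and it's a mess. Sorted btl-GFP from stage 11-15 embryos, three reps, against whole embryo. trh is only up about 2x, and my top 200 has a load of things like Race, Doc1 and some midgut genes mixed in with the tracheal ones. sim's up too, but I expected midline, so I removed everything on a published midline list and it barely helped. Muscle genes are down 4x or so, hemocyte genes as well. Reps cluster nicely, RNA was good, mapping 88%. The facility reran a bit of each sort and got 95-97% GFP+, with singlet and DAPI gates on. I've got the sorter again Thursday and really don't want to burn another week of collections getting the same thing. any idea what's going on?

My best bet is the btl label itself. Besides trachea and midline, the enhancer can be active in amnioserosa, endoderm and lateral ectoderm. That's easy to overlook when imaging, but a sorter takes every cell that's bright enough. It would explain Race and Doc1 (amnioserosa), the midgut genes, the diluted trh and why removing midline genes barely helped. The rerun and the depletion of muscle and hemocytes say the sorter itself is doing its job.

The fix is to switch to an independent tracheal reporter, or add one in red that overlaps only in trachea and sort double positives. Either needs validating. Taking only the brightest cells from stages 13 to 15 may help meanwhile, but won't exclude equally bright cells from other tissues. Also check for a Kr-GFP balancer, which lights up amnioserosa, and use a balancer-free stock if so.

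The next possibility is autofluorescence from amnioserosa, yolk and midgut, which would also pass the rerun. Plot GFP against a yellow or orange channel off the 488 laser, such as 585/42. Autofluorescent cells fall on the diagonal, while real GFP sits off it. Set the gate using stage-matched non-GFP embryos prepared identically, and accept a lower yield. Less likely, fragments of neighbouring tissue are passing as singlets on tracheal cells, which calls for more thorough dissociation.

Your construct may behave differently, particularly if it uses GAL4, so check before collecting again. Image dechorionated btl-GFP and non-GFP embryos across stages 11 to 15 at identical high gain. Gut or amnioserosa glowing equally in both means autofluorescence, while extra signal in your line means real GFP. Ask for the old FCS files and, if a neighbouring channel was recorded, see whether your sorted population includes a diagonal group with high side scatter. Also look at what stays on your filter after a practice prep, since losing intact tracheal tubes would add to the weak trh enrichment.

Make Thursday a small pilot. Collect the strict gate and the remainder of the old gate separately, plus all live singlets as a matched reference. Look at some of each under the microscope, and run qPCR for trh, sim, Race, a muscle gene and one of your midgut hits before making libraries. If the off-target markers still rise with trh in the strict gate, change the label. Your existing data remain useful for picking candidates to confirm by in situ.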